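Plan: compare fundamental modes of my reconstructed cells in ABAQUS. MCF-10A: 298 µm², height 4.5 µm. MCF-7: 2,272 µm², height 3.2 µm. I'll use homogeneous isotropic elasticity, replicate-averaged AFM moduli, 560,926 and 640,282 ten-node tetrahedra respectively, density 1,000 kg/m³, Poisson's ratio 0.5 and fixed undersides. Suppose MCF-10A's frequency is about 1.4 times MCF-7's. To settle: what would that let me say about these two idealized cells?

Mesh error would have to shift one frequency by about 40% relative to the other to create this result. These dimensions and counts imply element edges of roughly 0.2 to 0.4 µm, giving around ten or more quadratic elements through each peak height. That amply resolves a smooth fundamental mode, so coarseness is an implausible explanation. A Poisson's ratio of 0.5 does require the hybrid element, C3D10H.

Elastic modal analysis was developed for stiff engineering solids, and silently assumes light damping, little loading by the surroundings and a modulus independent of frequency. Living cells lack all three properties. Kilopascal moduli put these modes at roughly tens of kilohertz, far above ordinary AFM loading rates, where viscosity would probably suppress any resonance. That would matter greatly for real cells, but the idealized ones are elastic by definition.

Attributing the difference to footprint alone could mislead. For a flat body with a fixed underside, the lowest frequency scales roughly as the square root of shear modulus over density, divided by height. Height alone would give an MCF-10A to MCF-7 ratio near 0.7. Reaching 1.4 suggests that MCF-10A is roughly three to four times stiffer, depending on how much its more compact shape contributes.

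The result would therefore support saying that, with these geometries, moduli and supports, the idealized MCF-10A has a fundamental frequency about 40% higher than the idealized MCF-7. Rerunning with equal moduli would separate shape from stiffness. The comparison stands for these two models, without establishing resonance in living cells.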